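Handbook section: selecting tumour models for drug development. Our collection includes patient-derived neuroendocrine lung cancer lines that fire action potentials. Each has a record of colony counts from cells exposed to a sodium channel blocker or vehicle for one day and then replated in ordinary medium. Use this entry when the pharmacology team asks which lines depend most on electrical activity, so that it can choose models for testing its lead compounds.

Ranking the archived counts is customary, but it can discard the best models, because removing a blocker can stimulate cells that have adapted to it.

1. Repeat the assay with vehicle, washout and blocker maintained until counting, since only maintained inhibition tests dependence.
2. Confirm silencing by recording, and include non-excitable cells to expose unrelated toxicity.
3. Measure phospho-CREB, an activity marker, before, during and repeatedly after exposure, because rebound is poorly characterised and needs checking for each blocker.
4. Rank by colony loss under continuous block, since gains after washout may reflect stimulation.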